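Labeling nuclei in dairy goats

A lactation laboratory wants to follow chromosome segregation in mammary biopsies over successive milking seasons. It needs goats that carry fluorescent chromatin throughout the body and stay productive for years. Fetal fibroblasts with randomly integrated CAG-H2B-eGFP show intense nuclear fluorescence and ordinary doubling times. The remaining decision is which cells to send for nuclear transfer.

The telling detail is a histone fusion under a very strong promoter in an animal needed for years. In pigs, this combination can pass culture and newborn examinations, yet be followed by severe neurodegeneration at three to five months. Excess protein is suspected. Whether goats respond similarly is unknown, but healthy fibroblasts cannot settle it.

The prudent choice is to borrow the design that yields healthy pigs at about half the brightness. Use Cas9 to insert an EMCV internal ribosome entry site and H2B-eGFP into the ACTB 3′ untranslated region, leaving the actin coding sequence, stop codon and polyadenylation signal intact. The circular donor needs goat homology arms of about 1 kb and no promoter, extra polyadenylation signal, resistance gene or intact guide target.

Sort fluorescent cells, grow single-cell colonies, and confirm both junctions and one unedited allele. Choose uniform signal over intensity. Compare GFP with DAPI in frozen mammary sections, keep the line heterozygous, and record gait into adulthood in two generations before expansion, since onset in goats could differ.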